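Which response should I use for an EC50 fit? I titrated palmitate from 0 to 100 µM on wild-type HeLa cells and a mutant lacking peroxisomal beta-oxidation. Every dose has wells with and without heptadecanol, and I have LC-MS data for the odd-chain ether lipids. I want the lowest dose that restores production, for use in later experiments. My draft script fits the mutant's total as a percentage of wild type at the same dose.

Change the response variable before fitting. Palmitate can markedly depress labeled ether PC in wild type, so your percentage may climb partly because its denominator falls. Meanwhile, the mutant can recover nearly all its ether PE labeling with no change in PC, which dampens the fold rise in its total. Your EC50 would blend these effects.

Fit PE(O-39:7) alone. Its abundance is (peak area / PE(14:0/14:0) standard area) × standard amount / mg protein. At each dose, subtract the unlabeled abundance from the labeled abundance, and plot the mutant's difference against palmitate concentration.

Draw untreated wild type as a fixed line and supplemented wild type as its own curve. Choose the lowest dose that clearly lifts the mutant above its baseline and near those references. Quote an EC50 only if the curve reaches a plateau.

Plot PC(O-37:4) separately, using its own class standard. The divergence is documented only at 100 µM for 24 hours in HeLa, so examine both classes across your range and confirm that other ether PE products track the marker.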